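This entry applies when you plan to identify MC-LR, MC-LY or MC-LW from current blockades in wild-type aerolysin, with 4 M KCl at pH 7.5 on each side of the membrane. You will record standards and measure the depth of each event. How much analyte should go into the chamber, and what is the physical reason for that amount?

1. Load 50 nM MC-LR, or at most 25 nM MC-LY or MC-LW. Loading more to gain events risks two-level blockades that obscure identity and often persist. These occur at 2 µM MC-LR and at 50 nM of the other two.
2. Inspect the trace before any addition, because event shape reveals overload. The mechanism is unresolved: aromatic interactions might hold one molecule in two states, or another molecule might enter an occupied pore.
3. Dilute whenever two levels appear. Whatever the cause, this restores usable events for all three.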